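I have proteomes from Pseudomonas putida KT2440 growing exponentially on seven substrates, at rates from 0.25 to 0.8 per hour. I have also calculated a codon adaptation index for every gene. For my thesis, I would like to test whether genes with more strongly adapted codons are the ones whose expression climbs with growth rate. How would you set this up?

Start with a repository search, because your seven substrates alone could blur or flip the relationship. Individual slopes depend heavily on a study's errors and conditions, even for their direction.

1. Add every wild-type, steady-state dataset with at least a twofold spread in growth rate. Reaching dozens of conditions is your priority.
2. Standardize to KT2440 identifiers and copy fractions. Require detection in half of each dataset's conditions, and compare a pseudocount of about 10⁻⁸ with omitting zeros.
3. Keeping datasets apart, regress ln(fraction) on growth rate over three or more conditions to obtain slope k and standard error SE.
4. Give each gene found in most datasets the value Σ(k/SE²)/Σ(1/SE²), watching for small datasets with outsized weights.
5. Correlate these values with your index, and show per-dataset correlations and sign agreement.
6. Rebuild everything from roughly 100 random selections of conditions at several sizes each. If the correlation keeps gaining strength up to the full collection, noise is probably still diluting it.

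Present the answer as an average across environments, since particular substrates may behave differently.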